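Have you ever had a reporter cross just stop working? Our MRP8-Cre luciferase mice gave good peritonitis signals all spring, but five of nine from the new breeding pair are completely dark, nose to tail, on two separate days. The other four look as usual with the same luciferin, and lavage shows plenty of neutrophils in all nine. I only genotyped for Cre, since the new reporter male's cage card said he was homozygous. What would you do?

I'd genotype the new male and all nine offspring for the reporter, because my bet is that he's heterozygous despite the card. If he's the only source of the reporter, about half his pups would inherit none, which fits five of nine. Reporter mice should glow from marrow even without peritonitis, and the bright littermates and lavage clear your luciferin and model.

Use a PCR that distinguishes the wild-type and targeted alleles, with a spring animal as a positive control. Repeat Cre on the same fresh biopsies, since a miscall or mixed-up ear tag is the next possibility. Missed IP injections are unlikely to hit the same five mice twice.

If the dark mice lack the reporter, replace the male with a confirmed homozygote, or keep him and genotype every pup for both alleles, expecting about a quarter to be usable with a hemizygous Cre dam. Your four bright mice are fine to use, and the dark ones can serve as background controls. Check any other litters he has sired, too.

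If they carry both alleles, image lavage or marrow cells in 150 µg/mL luciferin beside a bright littermate's cells. Light points to delivery, while darkness points to failed recombination or expression, in which case I'd go back to proven breeders.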